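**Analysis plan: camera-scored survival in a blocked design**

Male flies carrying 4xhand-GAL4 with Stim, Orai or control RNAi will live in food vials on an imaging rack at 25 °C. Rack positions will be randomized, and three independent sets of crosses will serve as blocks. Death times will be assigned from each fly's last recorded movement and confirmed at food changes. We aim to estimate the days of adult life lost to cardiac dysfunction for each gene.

Every fly will have both wings cut off on its day of eclosion, before entering the rack. This applies to controls and normal-looking knockdowns alike, with matched CO₂ exposure. Wing condition will be recorded first but will not determine inclusion, since choosing undamaged flies could favor weak knockdown.

Clipping is needed because these knockdowns also injure wings, probably through driver activity in the wing hearts. A fly caught in the food stops moving just as one with heart failure does. Neither precise timing nor randomization removes a hazard tied to genotype, and intact flies could overstate the cardiac effect about 2.5-fold.

Each block will contain about 30 clipped flies per genotype, at most ten per vial, with fresh food every three days. The primary estimate, calculated within blocks, will be the clipped control Kaplan–Meier median age minus the clipped knockdown median age.

We will compare this with the deficit under wing-sparing tinC-GAL4. Since the inflation is only loosely established, parallel intact groups will estimate the wing contribution as intact deficit minus clipped deficit. Effects in other tissues expressing the driver will remain possible.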